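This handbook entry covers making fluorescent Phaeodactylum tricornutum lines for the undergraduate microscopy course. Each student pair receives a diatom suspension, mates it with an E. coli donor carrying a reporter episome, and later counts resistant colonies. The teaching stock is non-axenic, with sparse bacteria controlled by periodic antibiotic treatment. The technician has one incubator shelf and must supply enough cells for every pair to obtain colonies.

1. Pour the growth plates, as well as the mating plates, with ½×L1 agar containing 5% LB. Although diatoms photosynthesise, plain agar supplies about half as many cells, each about half as likely to yield a colony.
2. Grow for four days at 18°C under lights to build the harvest.
3. Inspect a wet mount. Sparse bacteria are acceptable, but reduce heavy contamination first, because LB could feed it.
4. Dispense at 5 × 10⁸ cells/mL so that counts are comparable.
5. Give several pairs an additional, plain-grown suspension at that density, since the benefit is not established for every strain.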